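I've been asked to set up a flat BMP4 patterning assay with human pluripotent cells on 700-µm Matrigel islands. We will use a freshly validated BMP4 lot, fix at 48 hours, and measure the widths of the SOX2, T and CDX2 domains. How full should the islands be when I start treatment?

Weak growth factor is the obvious worry, but this lot has just been validated. More interesting is that I'll judge success by staining, which overpromises whenever the desired outcome needs further steps. In worm gonads, for instance, a mutant can show extra activated kinase while behaving as though signalling were reduced.

Micropatterns have their own example. Under SB431542 and CHIR99021, full islands usually pattern correctly but form domes, so anyone wanting protrusions must induce between about half coverage and confluence.

My assay, though, is meant to stay flat. The marker domains are themselves the result, and confluent colonies are the normal starting material for BMP4 patterning. I'll let the islands grow into complete, even discs, add BMP4, and measure the domains at 48 hours.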